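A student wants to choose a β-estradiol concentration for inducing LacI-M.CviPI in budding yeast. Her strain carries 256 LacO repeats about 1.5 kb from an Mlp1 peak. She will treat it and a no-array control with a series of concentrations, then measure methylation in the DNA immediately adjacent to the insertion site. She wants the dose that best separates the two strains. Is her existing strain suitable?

1. How does the signal arise, and when does array position limit it?

The array recruits the enzyme, which methylates accessible DNA that comes close, while unbound enzyme contributes background. In budding yeast, an array within about 3 kb of a pore attachment, located by Mlp1 binding, reports several-fold to over tenfold fewer distant contacts than one about 6–9 kb away. A broad search for partners therefore calls for an offset array, with its contacts assigned to the new position.

2. Does that limitation affect her measurement?

It does not. Her array is close to an attachment, but she is reading only adjacent methylation, and local signal stays fairly steady between close and offset positions. Contacts beyond 30 kb or on other chromosomes play no part in her comparison, so rebuilding the strain is unnecessary.

3. What should she do?

She should run the titration with the strain she has, compare adjacent methylation with the no-array control at each concentration, and choose the dose that most clearly separates targeted signal from background.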